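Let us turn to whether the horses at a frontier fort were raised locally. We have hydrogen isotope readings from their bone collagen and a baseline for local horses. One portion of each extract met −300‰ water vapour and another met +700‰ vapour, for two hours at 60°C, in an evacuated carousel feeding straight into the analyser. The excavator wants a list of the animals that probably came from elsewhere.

That list depends on your exchange correction. Expect about 6% exchangeable hydrogen here, roughly 5–10%. The traditional 17–25% comes mainly from offline preparation, perhaps inflated by atmospheric moisture, and even half is too much. Assume 20% for the light portion, and a local horse at −60‰ becomes an apparent import near −18‰.

So calculate each horse's f as its paired difference divided by 1000α, where α is the fractionation factor. Compare (δtotal − fδex)/(1 − f) with a compatible baseline, taking δex = α(δwater + 1000) − 1000. Findings elsewhere are mixed, so let your pairs test that 6%.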